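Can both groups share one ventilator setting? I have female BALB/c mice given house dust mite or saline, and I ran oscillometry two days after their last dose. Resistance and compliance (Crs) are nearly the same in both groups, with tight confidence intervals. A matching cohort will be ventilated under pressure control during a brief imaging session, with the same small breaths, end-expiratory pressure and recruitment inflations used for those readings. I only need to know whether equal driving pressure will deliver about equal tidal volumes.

A quick verdict of "normal lung compliance" would overreach, because mite-exposed mice with ordinary Crs can be about a third less compliant when inflated from a degassed state to 40 cmH₂O and deflated. That gap matters when small oscillations are used to judge the lung's entire volume range.

Your imaging session, however, uses the very breath size and conditions you measured, so Crs is the right quantity. Estimate tidal volume as Crs × (plateau pressure − end-expiratory pressure), use one setting for both groups, and monitor delivered volume as you normally would.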